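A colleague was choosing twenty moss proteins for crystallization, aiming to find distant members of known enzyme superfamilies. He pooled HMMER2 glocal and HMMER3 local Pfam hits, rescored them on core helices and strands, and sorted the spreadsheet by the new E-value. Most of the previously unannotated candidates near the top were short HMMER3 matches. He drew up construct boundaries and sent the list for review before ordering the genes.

The order should wait, because the sort treats two different scales as one. Once rescored, wrong-superfamily hits from HMMER3 tend to have smaller E-values than those from HMMER2, although removing loop penalties might suggest otherwise. HMMER3 needs a value roughly 100 to 1,000 times smaller to exclude the same share of wrong hits. This list could therefore spend months of bench work on misassigned fragments.

He should run sequences of known superfamily through both searches, counting as negatives any hits outside all the models for that superfamily. A candidate's FPR is then the fraction of its own program's reported negatives with an equal or smaller core E-value.

Next he should pair same-model hits overlapping by at least 90%, apply each program's cutoff for a chosen FPR, and rank by (1 − FPR) × model coverage averaged across both programs. A missing hit contributes zero, so lone fragments sink.

The size of the offset is uncertain for his library, and he should test the cutoffs on superfamilies excluded from calibration before buying anything.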